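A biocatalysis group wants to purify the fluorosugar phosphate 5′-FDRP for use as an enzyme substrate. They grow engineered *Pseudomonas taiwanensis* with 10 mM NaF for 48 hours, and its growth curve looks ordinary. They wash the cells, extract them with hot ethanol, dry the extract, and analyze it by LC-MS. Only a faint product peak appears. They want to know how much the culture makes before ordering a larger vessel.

Two days of fluoride exposure preceded a measurement made on washed cells alone.

**1. Where should the group look first, and why?**

They should look in the spent medium. A charged molecule crosses an intact bilayer poorly, but fluoride can injure membranes, and growing cells can mask a leaky subpopulation. Whatever escapes accumulates outside. In *P. putida*, 5′-FDRP is expected to be mostly extracellular under such conditions. Support for extending this to other hosts is thin, so the group must measure the split.

**2. How can they account for all the product?**

They should sample medium and cells before adding fluoride and at about 2, 24, and 48 hours, keeping every wash. The medium assay needs submicromolar calibration. The uncharged precursor 5′-FDA must be tracked separately, since it need not follow the product.

Known spikes give the recovery for each fraction. Pellets must be spiked before extraction, because losses during heating and drying would inflate the apparent share outside.

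Each amount equals concentration times volume divided by recovery, scaled to a common culture volume. With M for medium, W for wash, and P for pellet, the extracellular share is M/(M + W + P). If the pellet is below the quantification limit, they should use that limit to calculate P and report the share as a lower bound. The total guides vessel size, and dividing it by dry weight allows comparison between strains.

**3. How can they investigate the way out?**

After about 24 hours, they should stain producers and nonproducers with propidium iodide, comparing NaF, equimolar NaCl, and no added salt. Fluorescence is normalized to cell density. Extra staining only with NaF, in both strains, implicates fluoride rather than salt or the pathway.

They should also measure a cytoplasmic marker's extracellular share. A share similar to the product's suggests lysis. A much higher product share suggests export, small-molecule leakage, or product breakdown inside cells. Neither test establishes the route.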